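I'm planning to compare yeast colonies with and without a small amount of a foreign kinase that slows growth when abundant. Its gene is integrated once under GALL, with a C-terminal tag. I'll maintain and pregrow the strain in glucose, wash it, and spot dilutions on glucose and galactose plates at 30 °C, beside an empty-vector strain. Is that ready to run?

Yes, once we have checked what keeps the gene quiet. A weakened switch can retain enough background to affect a control, if its repression is incomplete. That happens to GALL in raffinose, where it leaks more than GAL1 despite being around fiftyfold weaker in galactose. The off state there rests on Gal80, which probably works poorly because GALL retains only one of a pair of Gal4 sites.

Your cells never see raffinose, however. Both the starter culture and the uninduced plate contain glucose, which adds repression through Mig1 and masks that difference. Low induced expression with glucose as the off state is just the job that GALL suits. Keep the construct, wash and spot as described, and compare each plate with its empty-vector spots.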